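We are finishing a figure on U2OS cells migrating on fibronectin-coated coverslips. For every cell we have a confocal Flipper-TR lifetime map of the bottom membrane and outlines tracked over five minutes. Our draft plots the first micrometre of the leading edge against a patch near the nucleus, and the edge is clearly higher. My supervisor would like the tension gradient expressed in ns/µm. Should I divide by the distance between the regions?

Go back to the maps, because dividing would carry an inflated difference into your slope. Your first micrometre sits in a rim that also appears at edges that are pulling back. It apparently comes from unattached membrane, which on glass reads some 0.25 ns higher, about as much as the entire gradient you want.

1. Mark protruding and retracting sectors from your tracked outlines.
2. Build lifetime profiles for both in 0.5 µm steps of distance d from the nearest edge.
3. Exclude the rim everywhere, taking its width from where the pooled retracting profile becomes flat. A reasonable first choice is 2–3 µm.
4. Fit each remaining front profile with τ(d) = a − G·d, ending at 10–12 µm or at any earlier plateau in the pooled data. Plot G in your figure.

Show both profiles beside it. A protrusion-driven gradient keeps falling across the window, while the rear stays nearly level. These distances have not been formally validated, so repeat the fit starting 1 µm farther in. If G drops appreciably, you probably still have rim in the fit.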